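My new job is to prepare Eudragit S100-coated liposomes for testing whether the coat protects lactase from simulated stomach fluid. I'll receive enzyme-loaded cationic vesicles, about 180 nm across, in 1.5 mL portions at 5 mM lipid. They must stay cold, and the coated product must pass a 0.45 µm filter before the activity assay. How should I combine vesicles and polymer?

This coat reverses the charge on whatever it covers. If I convert a population a little at a time, the finished members become attractive partners for the unfinished ones, and joining up competes with coating.

My instinct would be to drip the vesicles in, but the earliest would turn negative and probably seize the positive ones behind them. Large clusters would stay on the filter, taking my enzyme with them. If I tried three drip speeds and lost the same amount each time, I might decide that the loss was unavoidable, when all three were simply too slow.

So I'll begin at 250 µL/s, which means six seconds per portion, into 1.5 mL of 2.5 mg/mL S100 in 100 mM phosphate, pH 8. The vial will be on ice, stirring at 1000 rpm during addition and for 30 minutes afterward. I'll compare replicates against a slow feed and an all-at-once injection, judging size and polydispersity against bare vesicles before filtering. If even the best rate leaves aggregates, I can't assume that more polymer is the cure, so I'll test 1.25 and 5 mg/mL with the rest unchanged.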